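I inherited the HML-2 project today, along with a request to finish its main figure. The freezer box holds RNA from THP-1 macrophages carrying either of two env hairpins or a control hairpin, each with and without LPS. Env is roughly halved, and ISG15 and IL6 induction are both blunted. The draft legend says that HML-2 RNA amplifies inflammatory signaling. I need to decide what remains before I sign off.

Most people would BLAST the hairpins and accept the legend if nothing matched. But reduced interferon or NF-κB signaling might turn down unrelated endogenous retroviruses too. That feedback is only a hypothesis, so I need measurements.

I'll assay five other expressed or LPS-inducible families, distant ones included, in every condition. My primers must miss HML-2, and my no-reverse-transcriptase wells must stay clean. I'll normalize to reference genes and the control hairpin, then plot 2^(−ΔΔCt) with confidence intervals. If others drop, the legend will credit a reduction across several families. If the intervals exclude meaningful drops, I'll claim specificity among those tested.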